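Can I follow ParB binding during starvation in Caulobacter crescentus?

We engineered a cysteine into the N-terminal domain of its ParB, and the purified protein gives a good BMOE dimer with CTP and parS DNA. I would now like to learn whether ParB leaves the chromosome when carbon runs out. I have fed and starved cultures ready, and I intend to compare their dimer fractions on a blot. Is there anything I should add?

Best answer: Add anti-ParB ChIP-qPCR and make it your main assay. Compare recovery over input at parS, its flanks and a distant locus in both conditions.

Your dimer reports a closed gate, which bound ParB need not keep. In Bacillus subtilis, normal ParB barely cross-links there despite strong chromosome association, while the hydrolysis mutant E78Q closes largely without parS. Neither measures loading.

Caulobacter needs its own test, so check whether fed cells give a clear dimer that depends on parS binding. Even if they do, judge departure from the chromosome by ChIP.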